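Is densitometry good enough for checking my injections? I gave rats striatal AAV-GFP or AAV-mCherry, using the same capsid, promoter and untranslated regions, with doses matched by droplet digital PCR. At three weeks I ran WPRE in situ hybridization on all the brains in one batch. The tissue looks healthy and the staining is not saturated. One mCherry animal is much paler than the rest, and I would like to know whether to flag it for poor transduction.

Most people would compare background-subtracted density across the striatum, and that is right here. It misleads when one vector lacks an open reading frame, because such RNA tends to give weak puncta even after good delivery, while coding RNA fills cells. Delivery then has to be judged by spread and vector DNA. GFP and mCherry are both translated, so that concern does not apply. Measure the same region at matched levels, subtract background from uninjected tissue, and apply your usual cutoff. If the pale rat falls below it, flag it and inspect the needle track.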